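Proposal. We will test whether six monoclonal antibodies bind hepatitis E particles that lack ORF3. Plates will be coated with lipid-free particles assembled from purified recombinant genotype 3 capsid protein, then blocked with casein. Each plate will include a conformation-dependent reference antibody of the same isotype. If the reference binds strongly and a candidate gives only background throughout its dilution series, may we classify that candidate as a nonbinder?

Review. The usual fear is that coating ruins the antigen, but strong binding by the conformation-dependent reference would show that folded capsid remains.

A negative result also assumes access, since a screened-off target cannot react. That matters for ORF3-null virus from PLC/PRF/5 supernatant, which retains an envelope and makes good antibodies look inactive until it is stripped with deoxycholate. Such shielding requires a membrane, however, and these particles contain no lipid.

The proposed reading is therefore sound. Run the plates as written, and report such a candidate as showing no detectable binding to this antigen over the concentrations tested.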